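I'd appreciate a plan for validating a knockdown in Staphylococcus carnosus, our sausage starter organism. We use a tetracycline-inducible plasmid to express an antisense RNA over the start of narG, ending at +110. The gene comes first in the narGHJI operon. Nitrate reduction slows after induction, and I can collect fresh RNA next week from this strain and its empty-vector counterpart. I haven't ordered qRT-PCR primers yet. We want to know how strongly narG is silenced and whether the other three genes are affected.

Your most important decision is where to put the narG primers. Two primers within the antisense region would detect your construct. Two beyond it could suggest that silencing failed, because downstream RNA may outlast cleavage at the paired site.

First, order a primary pair that bridges +110, with the forward primer near +20 and the reverse entirely outside the insert, near +190. It reports messages still intact across most of the binding site. With no reverse priming site, the antisense cannot amplify exponentially.

Second, order pairs for narG at roughly +260 to +380 and for narH, narJ and narI. These show how far the loss reaches. Add an antisense assay that runs from transcribed vector sequence into the insert.

Third, sample induced and uninduced cultures early and late, perhaps at three and ten hours, since antisense levels and silencing can decline. Digest the DNA with DNase, then prepare random-primed cDNA for all the assays.

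Fourth, normalise each Ct by subtracting that of a stable reference. Induced minus uninduced gives ΔΔCt, and 2^(−ΔΔCt) is the fraction left. Give every amplicon its own column, because averaging would blur a local loss.

Fifth, test the bridging pair. Plasmid without chromosomal contamination should yield no appreciable product, and inducer should have no effect in empty-vector cells. Also pool induced and uninduced RNA equally before reverse transcription. A signal below their linear average warns that antisense may be suppressing the assay.

If the bridging signal alone falls, report a local effect on narG RNA. If narH, narJ or narI falls too, that loss may contribute to the slower nitrate reduction. If everything holds steady while antisense rises, measure NarG protein or enzyme activity to look for a translational block.

The case for position dependence rests on little evidence, and not every laboratory sees it. Comparing your two narG amplicons will show whether it applies here.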